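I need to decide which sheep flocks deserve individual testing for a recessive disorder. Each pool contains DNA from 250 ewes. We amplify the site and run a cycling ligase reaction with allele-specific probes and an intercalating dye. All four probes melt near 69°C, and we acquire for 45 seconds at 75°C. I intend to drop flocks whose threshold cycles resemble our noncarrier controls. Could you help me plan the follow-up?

A shortlist drawn up now could exclude flocks with carriers. One heterozygous ewe contributes only 0.2% of a pool's alleles, which background can hide. Your acquisition probably feeds that background: ligase seems to join briefly paired probes even above their predicted melting temperatures, and ten additional seconds can make the limits around three times worse.

First, reduce acquisition to the shortest dependable hold, perhaps 15–30 seconds. Also trim one probe on each strand to melt at 65–67°C, keeping the product at least 10°C above the probes.

Next, run standards and about 25 noncarrier samples under the old and new conditions, because support for this effect is limited and your gain may differ. Fit Ct = a + b × log10(frequency). From the noncarrier mean m and standard deviation s, the detection limit is 10^((m − 3s − a)/b). Replace 3 with 10 for quantification.

Finally, confirm that a genomic pool containing one known carrier is consistently detected. Only then retest the flocks, drop the negatives and genotype ewes from the positives.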